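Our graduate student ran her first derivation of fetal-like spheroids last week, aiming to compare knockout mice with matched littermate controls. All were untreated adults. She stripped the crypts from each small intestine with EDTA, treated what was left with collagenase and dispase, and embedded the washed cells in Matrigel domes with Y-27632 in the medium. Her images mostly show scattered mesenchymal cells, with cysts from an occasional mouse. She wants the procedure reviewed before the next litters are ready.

Let the cells attach on top of set Matrigel for one hour before any gel covers them. Domes suit crypts, but with this digest they leave around two mice in three without spheroids, even with Y-27632 present. That would break up most littermate pairs and could pass for a genotype effect.

For the next litters, solidify 150–200 µL Matrigel in each well of a 24-well plate. Suspend the washed pellet in liquid EGF/Noggin/R-spondin (ENR) medium and distribute 250 µL per well. Following the hour at 37°C in 5% CO2, take off the medium and loose material. Seal the attached cells beneath 100–150 µL Matrigel, allow it to gel, and supply 500 µL ENR with 10 µM Y-27632. Change to basal medium at 48 hours, as continued ENR makes the spheroids darken.

Cysts should appear from nearly every control in about six days and can be passaged in domes. Confirm that they persist once mesenchyme is gone. Since the advantage has been described by just one group, she should first plate a few control digests both ways.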